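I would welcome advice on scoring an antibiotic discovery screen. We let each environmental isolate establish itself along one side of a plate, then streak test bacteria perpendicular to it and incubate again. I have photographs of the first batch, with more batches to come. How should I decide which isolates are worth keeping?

Most people would measure the clearing beside the producer and discard the zeros. That can lose active isolates, because test bacteria sometimes survive nearby while being suppressed farther along.

Swab a 0.5 McFarland suspension evenly on both test plates and matching producer-free plates. Check that control growth is uniform, then compare streaks from end to end. Measure every stretch of missing or weakened growth, totaling the two kinds separately. Keep and retest isolates showing distant inhibition, and reject only those whose streaks look normal throughout. Review your existing photographs this way too.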